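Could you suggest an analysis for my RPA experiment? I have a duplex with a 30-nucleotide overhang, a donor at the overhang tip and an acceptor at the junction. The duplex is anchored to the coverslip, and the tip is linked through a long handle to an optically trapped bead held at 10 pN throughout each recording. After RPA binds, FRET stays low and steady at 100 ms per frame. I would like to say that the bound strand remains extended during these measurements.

A hasty answer would call this inconclusive and send you off to make new constructs you do not need. The concern behind that answer applies to a free tip, which can loop toward a part of the duplex away from the junction dye while FRET stays low. In that setting, you would compare several acceptor positions.

Your tip is being pulled away from the duplex at 10 pN. Bringing it back just 5 nm would cost 50 pN·nm, about twelve times the thermal energy, and would also move the bead. The ordinary reading is appropriate.

Keep your labels. Select single tethers, confirm that the force held steady, and correct for background and donor leakage. Verify by direct excitation that the acceptor is active, since a bleached dye also gives low FRET. Compare bare and bound DNA at the same force, and inspect individual traces alongside bead position. If both are steady, report that the bound strand remains extended at 10 pN and 100 ms resolution. Limit the conclusion to that load.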